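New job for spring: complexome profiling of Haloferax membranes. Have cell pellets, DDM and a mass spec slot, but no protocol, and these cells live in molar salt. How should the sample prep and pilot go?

Keep the membranes in high salt through washing and solubilisation, and use the pilot to find out whether you can lower it afterwards. Many haloarchaeal complexes dissociate in low salt, while blue native gels tolerate little of it. I'd start as follows.

- Resuspend about 1 g of cells in 5-10 mL of 2 M KCl, 50 mM HEPES pH 7.5 and 20 mM magnesium chloride, with protease inhibitors. Sonicate on ice until no longer viscous.
- Clear at 10,000 × g for 10 minutes, pellet membranes at 150,000 × g for an hour and wash once. Resuspend at 5-10 mg/mL by BCA assay.
- Solubilise aliquots at 1, 2 and 4 g DDM per g protein for 30 minutes on ice, then clear at 100,000 × g for 30 minutes. Choose the lowest ratio that extracts well.
- Split that extract three ways. Keep one in high salt, and spin desalt another into 50 mM Bis-Tris pH 7, 500 mM aminocaproate, 50 mM NaCl, 10% glycerol and 0.03% DDM. Crosslink the third with 1 mM BS3 for 30 minutes at room temperature, quench with Tris and desalt likewise.
- Add G-250 to the desalted samples and immediately run 50 µg on a 3-12% blue native gel. Run the high salt sample on Superose 6 in lysis buffer with 0.03% DDM.

Analyse about 12 slices or fractions from each, checking whether the ATP synthase head and membrane subunits stay together, and likewise the respiratory complexes. If they survive desalting, use blue native for its resolution. Otherwise use high salt size exclusion, with crosslinking as the fallback. Try digitonin if complexes break up even in salt.

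For the full experiment, collect 48-60 slices or fractions from each of three biological replicates. Remove KCl before adding SDS, which potassium precipitates, and test chymotrypsin alongside trypsin because these proteins are poor in lysine.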